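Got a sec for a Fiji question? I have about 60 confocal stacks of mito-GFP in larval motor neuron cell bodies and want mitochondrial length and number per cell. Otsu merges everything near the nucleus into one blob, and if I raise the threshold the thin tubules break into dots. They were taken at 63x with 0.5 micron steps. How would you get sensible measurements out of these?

I'd switch to a local threshold, since no single cutoff will suit both the bright perinuclear cluster and the dim tubules. The Mitochondria Analyzer plugin combines adaptive thresholding, skeleton measurements and batch processing, so start there.

Check the calibration under Image > Properties, then crop each cell and save its outline as an ROI. Subtract background with a rolling ball radius of about 1 to 1.5 microns, denoise lightly, and try a threshold block size around 1.25 microns. Use the plugin's optimization tool to adjust block size and C-value on five or six cells spanning your conditions, comparing each mask with the raw image. Then fix the settings for all 60 stacks. Clear outside the ROI after thresholding to avoid artificial edges.

Your 0.5 micron steps are about as large as a mitochondrion is wide, so objects above one another will sometimes fuse. I'd still count in 3D, because maximum projections merge even more, but treat the results as comparative. Discard specks of a few voxels and use summed skeleton branch length per object for length. If the 3D masks look poor, measure in one consistently chosen plane through the nucleus and report counts per section.

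Look at the raw slices through the blob, too. If you can see separate tubules that thresholding misses, try deconvolution or train a Labkit classifier. If it's saturated or unresolved, measure length and number in the peripheral cytoplasm only, using the same distance from the nucleus throughout, and report mitochondrial volume fraction for the whole cell. Avoid watershed, which chops tubules into false fragments.

Before running the batch, trace a few cells blind with the segmented line tool to check that lengths agree, and use larvae as your replicates. Next time, pixels of 70 to 90 nm and 0.2 micron steps will help, assuming a 1.4 NA objective.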